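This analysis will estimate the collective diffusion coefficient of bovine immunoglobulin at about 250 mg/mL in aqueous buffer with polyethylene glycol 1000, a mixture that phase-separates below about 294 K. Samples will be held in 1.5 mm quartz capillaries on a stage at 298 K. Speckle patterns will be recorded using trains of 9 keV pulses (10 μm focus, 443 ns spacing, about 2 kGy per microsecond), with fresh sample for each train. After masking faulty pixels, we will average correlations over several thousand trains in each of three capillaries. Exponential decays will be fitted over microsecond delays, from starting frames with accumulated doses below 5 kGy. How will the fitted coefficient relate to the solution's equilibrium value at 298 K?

Speckle correlations decay as concentration fluctuations relax, but every pulse also deposits energy. One kGy heats this solution by roughly 0.3 K, and heat needs on the order of 100 μs to leave the focus. A starting frame at 5 kGy is therefore already about 1.5 K warm, and a further 5 μs of delay adds roughly 3 K. Fresh sample and averaging do not remove this, because every train repeats it.

Through viscosity alone, a few kelvin would speed diffusion by roughly 5 to 10%. Here, however, the sample is only 4 K above phase separation, where attractions slow collective diffusion. Heating can double that margin during the decay, strengthening the restoring force on fluctuations and plausibly adding tens of percent.

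The fitted coefficient will therefore be read as a probable overestimate of the equilibrium value at 298 K. To recover that value, we will repeat the measurement at several lower dose rates, with matched starting doses, and extrapolate to zero dose rate.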